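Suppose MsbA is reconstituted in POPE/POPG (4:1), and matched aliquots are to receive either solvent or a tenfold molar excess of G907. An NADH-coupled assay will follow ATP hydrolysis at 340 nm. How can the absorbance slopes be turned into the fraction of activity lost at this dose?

Most people would take the ratio of the slopes, and here that is right. Each ATP hydrolyzed consumes one NADH, so the rate is proportional to the blank-corrected slope. The proportionality constant cancels between matched aliquots, giving fraction lost = 1 − (treated slope / solvent slope).

A single tenfold dose can make G907 seem inactive in DMPC/DMPA, where substantial inhibition needs around 300-fold. These vesicles are POPE/POPG, in which tenfold does reduce activity, so a second mixture is unnecessary. Run the pair in replicate and report the fraction lost.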